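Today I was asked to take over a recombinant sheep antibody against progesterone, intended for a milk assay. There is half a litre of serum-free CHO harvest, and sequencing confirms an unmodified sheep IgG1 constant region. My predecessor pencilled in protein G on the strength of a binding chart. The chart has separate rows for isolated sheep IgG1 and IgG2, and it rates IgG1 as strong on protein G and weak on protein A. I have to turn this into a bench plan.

My first question is what material that rating describes. If it came from whole serum, I would hesitate to rule out protein A, since a single recombinant subclass can behave differently from the pooled antibodies. Black flying fox IgG1 is like that: it purifies on either resin, although flying fox serum prefers G. But this chart rates isolated sheep IgG1, and that is exactly the subclass in my flask. The evidence fits the construct, so protein G stands and I have no need for an alignment or a resin screen.

Here is what I will do.

1. I will spin and filter the harvest, check that its pH is near neutral, and put a little aside for the gel.
2. I will estimate the amount of antibody and pick a protein G column with capacity to spare. After equilibrating it in PBS, I will load the harvest and save what passes through, as I always do.
3. I will rinse with PBS until the UV trace settles.
4. I will release the antibody with 100 mM glycine at pH 2.7. The collection tubes will already hold Tris, in an amount I have checked will bring the fractions back to neutral.
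5. I will combine the peak and desalt it into PBS that afternoon.
6. I will run the starting material, unbound fraction and product side by side. The heavy chain is the band to watch for losses, because the cells may secrete spare light chain. The reduced product should give bands around 50 and 25 kDa.
7. I will look for one main IgG-sized peak by size exclusion, then test binding to a progesterone conjugate using an anti-sheep secondary that recognises IgG1.

Once those checks pass, I can measure the concentration and hand the aliquots to the assay team.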